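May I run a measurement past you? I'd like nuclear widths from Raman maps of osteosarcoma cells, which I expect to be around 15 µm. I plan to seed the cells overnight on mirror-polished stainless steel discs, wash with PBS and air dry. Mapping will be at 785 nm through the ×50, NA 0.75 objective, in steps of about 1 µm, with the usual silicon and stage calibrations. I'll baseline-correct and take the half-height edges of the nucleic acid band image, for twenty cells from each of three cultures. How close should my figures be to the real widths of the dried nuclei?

You should get within roughly 1 µm of the real dried widths, so better than about 10% on a 15 µm nucleus. At 785 nm and NA 0.75, the best lateral resolution is around 0.6 µm, probably nearer 1 µm in practice, which is comparable to your step size. Interpolating between pixels should place each edge to a fraction of a step.

I do wonder about the mirror, since reflected light passes back through the cell and might pick up signal from neighbouring material. But how far sideways could it get? A dried, spread cell is only around a micrometre or two thick, so the steel lies essentially within the focal depth, and the light returns through almost the same spot. That mainly boosts your signal. Any extra blur would soften the edge about equally on both sides, leaving its half-height position nearly unchanged on something this wide.

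So I would go ahead as planned. Across your sixty cells, real differences between nuclei will probably exceed the measurement error.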